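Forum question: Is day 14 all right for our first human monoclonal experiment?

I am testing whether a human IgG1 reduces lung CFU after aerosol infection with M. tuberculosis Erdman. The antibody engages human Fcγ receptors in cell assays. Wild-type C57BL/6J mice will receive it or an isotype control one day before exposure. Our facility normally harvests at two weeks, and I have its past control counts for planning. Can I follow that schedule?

Best answer: Most people borrow the established two-week harvest, and that can go wrong when the animals have had their Fcγ receptors replaced with human ones. Such mice may carry fewer lung bacteria at that stage without any treatment, leaving less room to see protection. For them, a harvest near day 21 with another dose on day 10 is the safer default.

Your animals are wild-type C57BL/6J, so go ahead with day 14. The concern comes from the recipient mouse line, and using a human antibody does not introduce it. Human IgG1 also engages mouse Fcγ receptors.

Take the standard deviation of log10 lung CFU from the facility's past controls, choose the smallest log10 reduction you care about, and use roughly 16 × (SD/reduction)² mice per arm. Dose as planned and expose both arms in the same aerosol run. At harvest, make the ordinary check that control counts are high enough to show that reduction. Then compare log10 lung counts between arms, handling any undetectable values as left-censored.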